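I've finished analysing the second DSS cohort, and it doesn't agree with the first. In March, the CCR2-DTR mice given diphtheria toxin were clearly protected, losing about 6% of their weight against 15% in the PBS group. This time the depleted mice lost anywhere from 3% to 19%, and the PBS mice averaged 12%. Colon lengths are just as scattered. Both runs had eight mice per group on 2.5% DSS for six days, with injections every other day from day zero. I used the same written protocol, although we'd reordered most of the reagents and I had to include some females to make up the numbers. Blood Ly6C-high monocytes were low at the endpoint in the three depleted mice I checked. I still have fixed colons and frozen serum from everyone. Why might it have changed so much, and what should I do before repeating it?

My leading suspect is uneven depletion, particularly if the diphtheria toxin was among the reordered reagents. Your controls changed only modestly, while protection became erratic. Toxin potency varies with lot and handling, and a marginal dose lets monocytes rebound between injections. Three low endpoint blood counts can't exclude earlier recruitment to the colon.

Sex comes next, since females usually develop milder DSS colitis, and a fixed toxin dose gives heavier males less per gram. A new DSS lot or differences in drinking between cages could add more scatter. With eight per group, March may also have overestimated the protection.

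Start by plotting each mouse by sex, cage and starting weight, marking the three you bled, and compare lot numbers. If the males alone reproduce March, sex is the likely explanation. Then score the colons blind and stain for F4/80 and Ly6G. Plentiful infiltrating macrophages in the sickest toxin-treated mice suggest failed depletion, so recheck their genotypes too. Few macrophages with severe, neutrophil-rich ulceration suggest colitis despite depletion, while heavy weight loss with a mild colon points to toxin side effects. Serum lipocalin-2 can support the inflammation scores, but won't identify the cause.

Before repeating, pilot the toxin at 10 and 20 ng/g intraperitoneally every other day, using single-use aliquots stored at minus 80 °C. Check blood 24 and 48 hours after the first dose, and colonic monocytes by flow around day four of DSS. If the DSS is new, confirm it is 36 to 50 kDa and compare 2, 2.5 and 3%. Reserve enough of both lots for the whole study.

For the repeat, balance the sexes, mix treatments within cages, record water intake and size the groups using this cohort's variance. Add DTR-negative littermates given toxin, since PBS doesn't control for its toxicity. If protection still varies despite verified depletion, test it independently with Ccr2 knockouts and littermate controls before building on the March result.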